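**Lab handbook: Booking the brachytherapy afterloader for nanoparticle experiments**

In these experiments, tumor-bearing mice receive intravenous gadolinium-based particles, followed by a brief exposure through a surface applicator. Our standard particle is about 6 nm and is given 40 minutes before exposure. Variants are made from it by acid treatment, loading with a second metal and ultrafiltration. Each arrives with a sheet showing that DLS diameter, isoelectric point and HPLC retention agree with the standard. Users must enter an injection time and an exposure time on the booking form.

1. Leave the exposure time blank for now. The sheet cannot establish equal pharmacokinetics. Processing may deplete the smallest particles, and DLS, whose signal scales with the sixth power of diameter, can hide a 1–2 nm change. Kidney filtration drops steeply across 6–8 nm, so a variant could circulate many hours longer.

2. Analyze standard and variant in one session by Taylor dispersion with ICP-MS detection. Fit a sum of Gaussians so that fragments do not distort the particle size. For each component, D = r²t/(24σ²), with capillary radius r, mean elution time t and temporal variance σ². Convert to diameter with kT/(3πηD), using thermal energy kT and viscosity η.

3. Run a time course for both, even when diameters agree, because only this shows clearance. Use the treatment dose and your own tumor model. Take at least three mice each at 40 minutes, 1, 4 and 24 hours and 7 days. Assay every metal in blood, tumor, kidney, liver, spleen and tissues under the applicator. MRI can bridge gaps, but its signal also reflects gadolinium per particle.

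4. Book each particle for a time when tumor metal is still high and blood and adjacent tissues have emptied substantially. This is the decisive step. Exposing at peak uptake can amplify the dose to healthy tissue if particles are still circulating. Sample more closely if clearance occurs between points.

5. Compare tissue metal ratios with the injected ratio. Agreement supports particle integrity, although it is not proof.

6. Follow any rise in liver uptake with enzymes and histology to look for injury.

7. Where schedules differ, add groups sharing one interval. Otherwise, effects of timing and exposure may be credited to the second metal.

The supporting evidence is narrow, and size is only the suspected cause. Rely on your own curves rather than another variant's interval. This entry does not apply to intratumoral dosing.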